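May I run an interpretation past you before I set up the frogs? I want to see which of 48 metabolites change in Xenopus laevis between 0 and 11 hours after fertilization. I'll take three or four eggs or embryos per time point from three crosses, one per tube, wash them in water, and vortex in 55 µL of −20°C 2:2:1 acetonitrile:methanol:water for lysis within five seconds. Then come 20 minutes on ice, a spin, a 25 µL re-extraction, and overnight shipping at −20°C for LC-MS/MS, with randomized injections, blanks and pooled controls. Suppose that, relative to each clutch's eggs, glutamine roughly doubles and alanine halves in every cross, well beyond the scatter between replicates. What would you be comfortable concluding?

The amounts involved are a useful place to start. A laevis egg is about 1.2 mm across, or roughly 1 µL, and the embryo stays about that size through 11 hours. Amino acids at very roughly millimolar levels give around a nanomole each, or about 10 µM in your 80 µL extract. That is ample for LC-MS/MS and far below solubility limits, so single embryos aren't marginal samples. A few microlitres of carried-over wash would shift concentrations by only several percent.

Could quenching or extraction differ between stages? You have roughly a fiftyfold excess of cold solvent and lysis within five seconds, whereas these pools are changing over hours. That delay could matter for ATP or fast glycolytic intermediates, but hardly for half the alanine. Glutamine cyclises slowly in cold solvent, and all stages share the same shipping. Both compounds are freely soluble, and if the pellet retains a few microlitres, re-extraction recovers most of that remainder. A general recovery difference would also move them in the same direction.

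Ion suppression can be specific to one compound, and pooled controls don't exclude it. However, it would have to change twofold between samples with nearly the same yolk, lipid and salt, and in opposite directions for the two analytes. That is unlikely. Detector saturation would compress your changes, and randomised injections deal with drift.

I'd be comfortable concluding that free glutamine per embryo roughly doubles and free alanine roughly halves between the egg and about early gastrulation, reproducibly across your crosses. That is real remodelling of the amino acid pools. Alanine being consumed as fuel, with its nitrogen captured in glutamine, is a reasonable hypothesis, but pool sizes don't establish flux or a direct conversion. Tracing labelled alanine would test that. I'd go ahead and set up the frogs.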